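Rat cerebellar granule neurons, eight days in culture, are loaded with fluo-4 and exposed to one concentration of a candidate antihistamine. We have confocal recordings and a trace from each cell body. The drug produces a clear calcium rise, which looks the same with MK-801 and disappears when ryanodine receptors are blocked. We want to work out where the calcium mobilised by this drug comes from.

Begin with what produces a trace. Dye reports local free calcium, so a somatic trace reflects nearby release and entry, less buffering and removal. Somata are rich in ryanodine-sensitive stores, whereas NMDA receptors concentrate on dendrites. Release alone and release with substantial dendritic influx can therefore give the same traces under both blockers.

It follows that we must look beyond the soma. Compute background-subtracted (F − F₀)/F₀, with F₀ the baseline, separately for somata, neurites and all cellular area. Use several concentrations, since somatic MK-801 sensitivity may emerge only at higher ones.

Tracer uptake counts entry wherever it occurs, so it supplies the deciding check. Add ⁴⁵Ca with the drug for ten minutes, wash in ice-cold calcium-free buffer containing 2 mM EGTA, lyse and count. Because blockers shift basal uptake, calculate:

Fractional block = 1 − (drug with blocker − blocker alone)/(drug − vehicle).

Evoked uptake that MK-801 prevents implicates NMDA receptors, perhaps indirectly, whatever the somata show. Its dendritic location is only an inference, which the neurite traces test.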